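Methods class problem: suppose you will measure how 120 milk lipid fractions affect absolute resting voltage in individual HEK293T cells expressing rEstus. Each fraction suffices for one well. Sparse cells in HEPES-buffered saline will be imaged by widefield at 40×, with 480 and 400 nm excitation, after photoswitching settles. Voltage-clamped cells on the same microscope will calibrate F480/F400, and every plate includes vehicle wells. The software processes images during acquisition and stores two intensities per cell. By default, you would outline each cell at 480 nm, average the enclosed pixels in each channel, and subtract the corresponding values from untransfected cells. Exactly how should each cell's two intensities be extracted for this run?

Since you get one well per fraction and keep only two numbers per cell, any error in choosing pixels will be permanent. The ratio cancels expression level and cell thickness, and you have already allowed photoswitching to settle, so those need no further attention.

What the ratio cannot cancel is sensor in the wrong place. Only rEstus in the plasma membrane reports resting voltage, whereas a filled outline also includes fluorescent protein in the endoplasmic reticulum, Golgi and endosomes. Untransfected cells contain no sensor, so subtracting them leaves that contribution intact. Your voltage-clamp calibration absorbs the average internal share, but that share varies between cells, and you want individual absolute voltages. Lipids might also change trafficking, producing apparent voltage shifts that vehicle wells would not reveal.

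Restricting the measurement to the rim costs photons, and widefield blur will still admit some internal light. However, sparse cells at 40× have accessible edges with hundreds of pixels to average, so the trade favors the rim. Background also needs care, because a lipid fraction may fluoresce or scatter, especially at 400 nm, in a way that untransfected cells in another well cannot represent.

Whole-cell averaging thus risks recording sensor distribution as voltage, and you should replace it before the run. Focus near the cell's equator, use the 480 nm outline to locate its edge, and keep a band roughly one micrometer wide centered on the membrane, excluding the interior and any adjoining bright puncta. Apply that identical mask to both registered channels. In each, take the band's mean, subtract nearby cell-free background, and then subtract the autofluorescence of equivalent bands on untransfected cells, themselves corrected for local background. Store those two values, and extract the voltage-clamp calibration in exactly the same way.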